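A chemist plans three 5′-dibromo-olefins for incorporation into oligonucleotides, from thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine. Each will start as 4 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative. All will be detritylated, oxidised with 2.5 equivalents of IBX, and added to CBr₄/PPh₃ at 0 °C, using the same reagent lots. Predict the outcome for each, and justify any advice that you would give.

Model answer: The plan treats a family of compounds as interchangeable because they differ away from the bond being made. That is unsafe when an intermediate could react with another part of itself. Remote substituents influence which conformations are populated, and hence whether an internal reaction can compete with the intended one.

In this series the intermediate is the 5′-aldehyde and the possible competitor is the free base. Thymidine gives its olefin without difficulty. Both uridines bear 2′-groups favouring a C3′-endo sugar, which is proposed to place the aldehyde near the uracil. The byproduct's structure is unknown, so the mechanism is tentative, and the severity is a matter of experience: both give extremely little olefin and a highly polar dead end. The chemist would lose two batches, and might blame moisture.

Thymidine can go ahead unchanged, but the uridines should be N3-benzoylated first. This must precede detritylation, since a free 5′-hydroxyl would also be acylated. Use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. Oxidation and olefination then give 50–55%, and the four steps about 35%, or roughly 1.4 mmol of each. The benzoyl should be left on through phosphitylation, because the oligonucleotide's final ammonia treatment removes it.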